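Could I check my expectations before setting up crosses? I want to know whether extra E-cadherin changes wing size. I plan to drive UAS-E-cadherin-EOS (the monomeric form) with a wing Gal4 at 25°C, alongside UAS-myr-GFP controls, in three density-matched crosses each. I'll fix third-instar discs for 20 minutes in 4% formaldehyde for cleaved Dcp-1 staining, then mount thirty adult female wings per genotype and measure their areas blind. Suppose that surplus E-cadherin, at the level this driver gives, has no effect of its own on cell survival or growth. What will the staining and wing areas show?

If surplus E-cadherin is itself neutral, any difference must come from something else that the transgene brings. The main candidate is the EOS tag, since a fluorescent protein that oligomerises could cluster cadherin, disturb its trafficking or stress the cells. To alter wing area, this would have to affect growth or kill enough cells to outrun the disc's considerable capacity for compensation. Monomeric EOS largely removes the reason to expect clustering, and E-cadherin generally tolerates fluorescent tags well. The myr-GFP control also roughly matches the burden of expressing a membrane-associated fluorescent protein. A substantial tag effect is therefore unlikely.

A second possibility is optical. Violet or ultraviolet light converts EOS from green to red, which could add signal to a red Dcp-1 channel. This would require appreciable exposure beforehand, and the signal would outline junctions, unlike the cell bodies and fragments marked by Dcp-1. A far-red secondary antibody, with any DAPI imaged last, avoids the ambiguity.

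Both genotypes should therefore show the same low background of scattered cleaved Dcp-1-positive cells, with no enrichment in the driver domain attributable to E-cadherin-EOS. Adult female wing areas should overlap closely, with means differing only by ordinary vial and genetic background variation, roughly a few percent. The crosses can go ahead as planned.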